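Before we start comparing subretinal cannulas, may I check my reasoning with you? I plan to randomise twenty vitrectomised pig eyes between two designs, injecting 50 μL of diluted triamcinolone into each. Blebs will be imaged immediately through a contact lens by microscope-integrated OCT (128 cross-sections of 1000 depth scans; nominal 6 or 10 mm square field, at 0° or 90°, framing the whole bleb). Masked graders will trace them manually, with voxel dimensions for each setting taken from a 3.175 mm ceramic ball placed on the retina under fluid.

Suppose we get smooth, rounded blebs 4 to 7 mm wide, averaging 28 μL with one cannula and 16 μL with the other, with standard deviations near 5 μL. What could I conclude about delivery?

I'll start with the uneven sampling. Cross-sections are about 47 μm apart in the 6 mm field and 78 μm apart in the 10 mm field, against 6 to 10 μm within a section. That sounds lopsided, but even a 4 mm bleb in the larger field is cut about fifty times. A smooth dome changes little between neighbouring slices, so I'd expect a summation error of roughly 1% or less in either direction of scanning. To explain 28 versus 16 μL, one group would have to read more than 40% low relative to the other.

Next I wonder about scale, since larger blebs will tend to need the larger field, tying the setting to the cannula. That would matter if I used nominal dimensions, but each setting is calibrated on a ball at the retina under fluid. Differences in eye optics and distortion across the field remain, but even a 3% error on all three axes changes volume by only about 9%. Randomisation also spreads the eye-to-eye differences between groups.

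Could triamcinolone obscure the bleb floor? It scatters light, but it is diluted and the same in both arms. Even a consistent 50 μm tracing error over a 6 mm bleb amounts to only about 1.4 μL, and much of that would be shared by both groups.

So I'd conclude that the first cannula leaves more fluid under the retina immediately after injection. With ten eyes per group, the difference is 12 μL, with a 95% confidence interval of roughly 7 to 17 μL. The designs deliver about 56% and 32% of the intended volume, so both fall well short of 50 μL. These scans wouldn't tell me whether the remainder refluxed or stayed in the apparatus, but the comparison of delivered volume stands.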